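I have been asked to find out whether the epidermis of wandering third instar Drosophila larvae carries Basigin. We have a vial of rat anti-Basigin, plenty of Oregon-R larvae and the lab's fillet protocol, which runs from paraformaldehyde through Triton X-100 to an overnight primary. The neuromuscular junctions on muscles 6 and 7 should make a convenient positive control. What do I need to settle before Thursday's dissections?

The primary has to go on before the fixative. I will give live fillets 15 minutes at room temperature in antibody, starting at 1:100 in detergent-free saline, then rinse and fix. Our usual order can leave epidermal Basigin undetectable while neurons and junctions stain well, so my intended control could persuade me to believe a false negative. I must judge the stain on the epidermis itself. I will also replace Triton with Tween-20 after fixation, as this antibody reportedly requires, although that swap alone will not recover the signal.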